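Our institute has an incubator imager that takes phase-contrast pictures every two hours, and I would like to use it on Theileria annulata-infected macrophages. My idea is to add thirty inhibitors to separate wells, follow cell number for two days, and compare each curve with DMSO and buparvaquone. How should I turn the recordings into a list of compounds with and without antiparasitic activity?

A list drawn straight from those curves could put active compounds in the inactive column. The imager follows macrophages, and these can keep dividing normally for days while a compound reduces their parasites about as much as buparvaquone does. More frequent pictures only describe that normal growth more precisely.

Keep the recordings, but finish the run with a parasite count. Use plates suitable for fluorescence microscopy, with inhibitors at 10 µM, matched DMSO, and buparvaquone at 50 ng/mL. At 48 hours, fix every well, including those whose curves lie on top of the DMSO curve. Label DNA with DAPI and parasite nuclei with anti-H3K18me1. Collect 30 fields per condition at a magnification that resolves those nuclei, and divide their number by the number of macrophages.

Check that buparvaquone lowers this ratio, and repeat the run if it does not. Where an inhibitor also reduces macrophage numbers, test its toxicity in uninfected cells. Build your activity list from the ratios, and keep compounds that lower them even when growth is untouched.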